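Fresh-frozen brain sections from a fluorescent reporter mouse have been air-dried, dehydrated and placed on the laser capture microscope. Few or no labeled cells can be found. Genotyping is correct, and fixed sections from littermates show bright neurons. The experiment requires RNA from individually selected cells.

The likely cause is leakage of soluble reporter through membranes damaged by freezing and thawing. Choose the remedy according to what you must see.

**If cell bodies are enough, change the handling first.** Embed tissue fresh, since snap-freezing beforehand loses considerable tdTomato. Barely warm sections onto precooled slides, keep them frozen, and move them rapidly through 70%, 95% and 100% ethanol and xylene. Both tdTomato and EGFP can survive, though EGFP spreads more. Success varies among labs, so look for distinct somata before replacing your line.

**If you need dendrites, change the reporter.** Use a direct multipass transmembrane fusion such as eNpHR3.0-YFP or ChR2-YFP in about 10% of cells. Farnesylated GFP and fluorophores following a 2A or IRES will not substitute. Dry 10–12 µm sections for five minutes, then give them 75%, 95% and 100% ethanol for 30 seconds each and xylene for one minute. Capture promptly at 40×. Tissue evidence is qualitative and limited to mouse dentate gyrus, so verify the outlines in your own unfixed sections.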